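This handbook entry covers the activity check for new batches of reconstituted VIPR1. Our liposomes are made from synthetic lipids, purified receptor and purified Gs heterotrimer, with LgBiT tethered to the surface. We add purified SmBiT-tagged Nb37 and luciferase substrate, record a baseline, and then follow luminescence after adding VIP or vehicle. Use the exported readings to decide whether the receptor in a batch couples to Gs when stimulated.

Nb37 recruitment can include a Gq/11-dependent signal wherever a receptor activates Gq/11 alongside Gs. VIPR1 does this at the surface of HEK293 cells, where isolating Gs calls for 1 µM YM-254890 for 30 minutes beforehand and throughout the recording. These liposomes contain Gs as their only G protein, so use the standard analysis without an inhibitor.

1. Inspect the baseline of each well. An erratic baseline will distort every value calculated from it.
2. Divide each reading by that well's average baseline. This compensates for small differences in the amount of material dispensed.
3. Average the normalized VIP wells and subtract the average of the normalized vehicle wells at each time. This removes drift and mixing effects shared by both.
4. Plot the complete curve and retain the earliest readings. With no Gq/11 in the preparation, that pathway cannot inflate them.
5. Record a reproducible increase over vehicle as Gs coupling. The receptor has no other G protein partner here, so the direct interpretation is sound.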